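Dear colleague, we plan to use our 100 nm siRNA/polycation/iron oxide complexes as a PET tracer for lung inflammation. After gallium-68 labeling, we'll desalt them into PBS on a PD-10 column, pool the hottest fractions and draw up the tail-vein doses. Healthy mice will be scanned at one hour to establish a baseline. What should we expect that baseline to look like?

That depends on whether the particles leaving your purification are the size of those entering it. Assemblies held together by charge often rely on charge to stay apart, too. Moving them across a large surface into salty liquid can let them stick to each other, even as the preparation becomes chemically cleaner.

Your column supplies the surface and PBS the salt. The first capillary bed downstream of the tail vein is in the lung, where large clumps can lodge. You would normally expect a strong liver signal and little in healthy lungs, but your baseline could come out too high, obscuring the very increase you hope to detect.

With these complexes, PD-10 elution in PBS can create a second population around a micron across, although resin contact and weakened repulsion are only the probable causes. Pass the pool through a sterile 0.22 µm PVDF syringe filter. They tolerate this better than you might think, with about 80% recovered. Rehearse with nonradioactive gallium, sizing after labeling, desalting and filtration, and require a single population with a polydispersity index below about 0.3. This should lower any false lung background, though that benefit is inferred from size. On scan days, filter first, measure activity and particle concentration in the filtrate, and draw up doses from those values.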